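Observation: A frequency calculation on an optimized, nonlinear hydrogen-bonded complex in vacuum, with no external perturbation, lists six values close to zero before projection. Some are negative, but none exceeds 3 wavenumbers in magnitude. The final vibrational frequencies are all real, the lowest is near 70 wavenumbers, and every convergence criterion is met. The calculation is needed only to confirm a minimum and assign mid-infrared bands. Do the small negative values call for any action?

No action is needed. Those six values are the three translations and three rotations of a nonlinear complex. They would ideally be zero, and residuals within 3 wavenumbers of either sign are normal numerical noise that projection removes. With the optimization converged and the lowest real vibration near 70 wavenumbers, the structure is a minimum. Go ahead with the mid-infrared assignments, using the usual scale factor for your method.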